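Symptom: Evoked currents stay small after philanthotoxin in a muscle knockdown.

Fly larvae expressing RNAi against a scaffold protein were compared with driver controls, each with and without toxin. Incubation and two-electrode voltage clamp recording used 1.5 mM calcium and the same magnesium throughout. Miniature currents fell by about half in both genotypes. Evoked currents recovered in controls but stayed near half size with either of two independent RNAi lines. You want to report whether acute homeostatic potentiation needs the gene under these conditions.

A quick verdict of "required" can overstate a gene's role when it rests on recordings in 0.3–0.5 mM calcium. In such saline, potentiation may be induced but go unexpressed, and the defect can disappear at physiological calcium. These recordings were already made at 1.5 mM, so that explanation does not apply. Voltage clamp also avoids the nonlinear summation of large potentials. Proceed with the standard analysis of the data you have.

1. Apply your normal quality criteria to all groups, including stable holding current, adequate clamp and miniatures that are distinguishable from noise.

2. Obtain each muscle's quantal content by dividing its mean evoked current by its mean miniature current.

3. Confirm that the toxin reduced miniature amplitude comparably in controls and knockdowns. This establishes that they faced a similar challenge.

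4. Compare treated with untreated muscles within each genotype. With miniatures at half size, complete compensation gives about twice the untreated quantal content. Evoked currents that shrink in step with miniatures mean that quantal content has not risen.

5. Test directly whether the toxin response differs between genotypes, for example through the genotype-by-treatment interaction. Give confidence intervals, and account for muscles sampled from the same larva.

6. Compare untreated quantal content across genotypes, and report any baseline difference separately. Show both RNAi lines, since their agreement makes an off-target effect less likely.

If the analysis bears out the pattern, write that the gene is required in muscle for acute presynaptic homeostatic potentiation at 1.5 mM calcium. This statement needs no calcium series or bath switch. It leaves open whether induction or expression fails, and it fully answers the question you asked.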